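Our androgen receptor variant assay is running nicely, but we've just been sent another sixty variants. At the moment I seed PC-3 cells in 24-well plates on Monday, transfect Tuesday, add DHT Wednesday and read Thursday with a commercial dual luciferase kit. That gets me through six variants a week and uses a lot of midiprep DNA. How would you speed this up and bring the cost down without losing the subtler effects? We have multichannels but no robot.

I'd move to white 96-well tissue culture plates and reverse transfect. You can plate cells onto the complexes on Monday, add DHT on Tuesday and read on Wednesday, using about a fifth of the DNA per well.

Start with 10,000 to 15,000 cells in charcoal-stripped serum and 100 ng DNA per well: roughly 50 ng reporter, 5 ng Renilla, 2 to 10 ng AR and the rest carrier. Keep your current transfection reagent initially. Array the variants at one concentration in a stock plate, and make one transfection mix per variant to split across all its wells.

To preserve subtle effects, keep AR below saturation and retain a dose response, since mild variants can look normal at high DHT. Vehicle plus 0.01, 0.1, 1 and 10 nM in triplicate takes 15 wells. That fits five variants and wild type per plate, with six wells for empty vector. Four plates a week covers all sixty in three weeks, or nine with three independent runs, and eight plates is manageable once it's routine. Keep plates well humidified and change positions between runs to limit edge effects.

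Transfection-grade minipreps will provide plenty of DNA. Prepare wild type the same way, and use a second prep for repeats, because prep quality can mimic a mild defect.

Detection reagent will be your main cost. Lyse in 20 µl and try 25 to 50 µl of each reagent. Without injectors, a glow-type dual kit is easier to time. Homemade buffers and PEI are cheaper still, but only worth optimizing if more variants are coming.

Before switching, run one plate with wild type, a null and two mild variants you've already measured. If those differences hold, start screening, and save fuller curves, blots and your 24-well assay for borderline results.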